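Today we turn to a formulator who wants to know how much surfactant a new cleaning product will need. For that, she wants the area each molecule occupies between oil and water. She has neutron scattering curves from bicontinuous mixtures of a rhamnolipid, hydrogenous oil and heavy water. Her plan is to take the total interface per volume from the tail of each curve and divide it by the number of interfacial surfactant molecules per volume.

Notice that any error in the total area, S/V, passes straight into her answer. If it is half again too large, so is the molecular area, and she will budget a third too little surfactant.

Why might that happen? The tail law Kq⁻⁴exp(−q²t²) describes one smeared boundary of roughness t. Hydrated sugar heads probably form a layer of their own, whose scattering pushes t down and S/V up. That mechanism remains unconfirmed, but she can test her data.

Before dividing anything, she should pin down the background independently, remove it, and draw q⁴exp(q²t²)I against q. It must level off beyond the peak. With charged, salt-free di-rhamnolipid, it may never do so.

She should also fit the peak for the Teubner–Strey period d and evaluate (d/2)(S/V)/[φ(1−φ)], where φ is oil volume over oil-plus-water volume. Anything well beyond 6–7 warns of inflation.

If the trace levels off, her molecular area is still only apparent. If a shoulder persists, she should discard the tail values and plan provisionally with S/V ≈ 14φ(1−φ)/d, stating that it depends on a geometric model.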